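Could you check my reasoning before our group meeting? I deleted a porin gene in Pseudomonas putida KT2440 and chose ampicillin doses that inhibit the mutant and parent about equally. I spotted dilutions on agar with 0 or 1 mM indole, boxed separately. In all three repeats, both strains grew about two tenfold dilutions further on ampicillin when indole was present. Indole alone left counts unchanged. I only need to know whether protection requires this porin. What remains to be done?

Extra spots like these appear when indole lets more cells form colonies despite the antibiotic. A single indole dose can mislead when a mutant shows no benefit, because the mutation may have moved its protective range, and then you must titrate indole too. Your mutant, however, is reproducibly protected at 1 mM, so there is no missing response to look for. Go ahead with the usual comparison. Divide each ampicillin count by its matching antibiotic-free count, report the improvement with indole, and conclude that the porin is not required under these conditions.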